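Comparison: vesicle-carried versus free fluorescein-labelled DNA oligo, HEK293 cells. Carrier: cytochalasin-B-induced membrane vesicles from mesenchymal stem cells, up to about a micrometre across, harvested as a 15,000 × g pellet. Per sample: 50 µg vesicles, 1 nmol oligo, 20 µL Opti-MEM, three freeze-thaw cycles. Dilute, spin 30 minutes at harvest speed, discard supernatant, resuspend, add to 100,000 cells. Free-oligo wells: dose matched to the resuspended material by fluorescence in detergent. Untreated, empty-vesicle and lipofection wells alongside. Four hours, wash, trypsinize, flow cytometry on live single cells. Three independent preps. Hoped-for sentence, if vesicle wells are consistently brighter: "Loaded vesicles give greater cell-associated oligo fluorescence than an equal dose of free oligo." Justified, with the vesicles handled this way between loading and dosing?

I need the spin to recover the vesicles, the doses to be equal, and the pelleted fluorescence to belong to vesicles.

Recovery looks reasonable, since these vesicles were selected by pelleting at this same speed. Freeze-thaw may create fragments that stay in the supernatant, but the dose is matched afterwards, so losses or poor loading cost signal without biasing the comparison. Detergent should relieve quenching from packing. Any free oligo carried over or leaking out counts towards the vesicle dose, which would tend to narrow the difference.

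Could the cells be brighter for an irrelevant reason? Empty vesicles cover autofluorescence, and gating excludes dead cells and most debris. Vesicles stuck to the surface might survive trypsin, but they still count as cell-associated. Endosomal acidity dims fluorescein, and degradation can release it, but the sentence claims only fluorescence, with no promise of internalization or intact oligo.

That leaves the word "loaded", which assumes oligo pellets only with vesicles. Dissolved oligo won't sediment at 15,000 × g. However, Opti-MEM contains calcium and phosphate, and freezing concentrates both, so a DNA-binding precipitate could form and stick to cells. Is there enough to matter? Roughly millimolar calcium in 20 µL gives about 20 nmol, comparable to the backbone phosphate in 1 nmol of a short oligo. Little may precipitate or survive dilution, but I can't exclude it on quantity, and none of the planned wells would distinguish it. A single tube would.

I'll go ahead with the handling and comparison as planned, taking one vesicle-free oligo sample through the same freezing, dilution and spin, and reading it in the detergent assay. If it retains little fluorescence beside the vesicle pellet, as I expect, consistently brighter wells across the three preps justify the sentence as written.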